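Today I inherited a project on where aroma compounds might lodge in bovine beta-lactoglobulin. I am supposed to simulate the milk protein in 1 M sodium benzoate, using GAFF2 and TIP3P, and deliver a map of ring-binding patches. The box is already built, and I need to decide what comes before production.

Being anionic won't necessarily keep benzoate dispersed, and stacking would leave fewer probes exploring the protein. I'll first check a trial run for stable stacks and a sharp ring-centre g(r) peak around 3.5–6 Å. If they appear, each ring gets a neutral central dummy that feels only other dummies, with Lennard-Jones Rmin = 12 Å and ε = 0.0001 kcal/mol. That recipe comes from one cationic probe, so it is just my starting guess. I'll map only mixed frames, once the peak is absent and g(r) levels out around one.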